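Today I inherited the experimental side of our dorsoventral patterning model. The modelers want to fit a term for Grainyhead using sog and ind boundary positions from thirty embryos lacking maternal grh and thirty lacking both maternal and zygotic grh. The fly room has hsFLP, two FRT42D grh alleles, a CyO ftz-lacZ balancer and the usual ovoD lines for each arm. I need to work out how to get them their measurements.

The fit depends on my getting the embryos and labeling them correctly. I can rule out the 2R ovoD line, since grh is lethal over it even with matching FRTs. Presumably the insertion hits grh, though that is unproven.

I need FRT42D ubi-GFP males to cross to hsFLP; FRT42D grh/CyO virgins. I'll warm the larvae to 37°C for one to two hours, two days running, then mate the grh/GFP daughters to heterozygous grh males carrying no GFP. Only mutant clones give eggs without GFP, so I'll pick those before fixing. For about sixty usable embryos, I must screen sixty divided by the product of the dark fraction and the correctly staged fraction, both taken from a pilot.

Splitting them is the other difficulty. Loss of maternal grh can leave ftz-lacZ undetectable, so up to half of my “double loss” group could have a working zygotic copy, biasing the fitted term. If striped embryos fall well short of half, I'll validate a different marker or give the modelers one set labeled as unknown zygotic genotype. Wild-type fathers can give me an unambiguous maternal-only group.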